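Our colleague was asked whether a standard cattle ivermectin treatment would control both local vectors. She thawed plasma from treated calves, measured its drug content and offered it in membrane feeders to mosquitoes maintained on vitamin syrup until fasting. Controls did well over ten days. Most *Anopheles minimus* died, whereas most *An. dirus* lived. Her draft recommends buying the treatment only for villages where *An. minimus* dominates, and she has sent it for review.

A purchase based on this draft could exclude villages that would benefit and promise too much to the rest. Wild mosquitoes drink whole blood. Relative to that meal at the same concentration, plasma spares *An. dirus* and kills extra *An. minimus*, exaggerating the very contrast she reports. Untreated controls give no warning, and the opposing errors rule out one adjustment factor.

She should repeat the feeds with freshly drawn calf blood. If only the archive is available, she should mix its plasma with fresh, compatible red cells to a hematocrit of 0.35 and multiply plasma concentrations by 0.65. This substitute still needs validating against fresh blood in both species, at matched concentrations that kill only some females.

Her rearing probably made *An. dirus* look more tolerant still. New adults should receive 5% multivitamin syrup in 5% sucrose for two days, followed by plain 10% sucrose. Evidence that this improves baseline survival is modest, so a sugar-only cage should run alongside. Village selection should wait for the new results.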